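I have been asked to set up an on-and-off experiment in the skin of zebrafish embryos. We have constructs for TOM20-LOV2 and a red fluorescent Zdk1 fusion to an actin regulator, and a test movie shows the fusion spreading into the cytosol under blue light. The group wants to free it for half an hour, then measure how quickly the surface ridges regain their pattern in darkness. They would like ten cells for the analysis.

The test movie only tells me that release works. Getting the protein back requires reachable anchors and mobile cargo, however fast LOV2 reverts, and plain TOM20-LOV2 tends to aggregate. Ridges that stayed disordered might simply still be exposed to the regulator.

That warning comes from GEF-H1 in one human cell line, so my first job is a pilot with the whole exposure, using dim light and at least half an hour of darkness. I will measure cytosol away from nuclei and dense mitochondria, correct for bleaching, and compute R = (F_lit − F_end)/(F_lit − F_base) from each cell's fully released, final and starting signals. I also want to see mitochondria light up again without clumps.

If R is near one throughout, our constructs can stay. Otherwise, I will separate TOM20 and LOV2 with moxBFP bracketed by coiled-coil linkers, imaging blue fluorescence last to avoid activating LOV2. Even that anchor may fail in about half the cells, so I will collect at least twenty. Only cells with confirmed recapture will enter the ridge analysis, and I will list how many did not.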